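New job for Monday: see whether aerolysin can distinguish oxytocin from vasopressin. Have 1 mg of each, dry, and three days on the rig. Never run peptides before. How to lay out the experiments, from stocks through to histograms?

I'd run each peptide alone, then mix them on the same pore, starting in 4 M KCl with 10 mM HEPES at pH 7.5. Vasopressin is positively charged and should be easier to catch, while nearly neutral oxytocin will rely more on electroosmotic flow.

Spin the vials down and dissolve each in 1 mL of water, giving roughly 1 mM (check the certificate for net peptide content). Freeze 20 µL aliquots in low-binding tubes and thaw one daily. Avoid DTT and TCEP, which would open the disulfide rings.

Spend Monday finding conditions with vasopressin. Record ten minutes of a single pore without peptide, covering both polarities so you recognise gating. Add 1 µM on the same side as the aerolysin (cis), mix, and increase towards 10 to 20 µM until you see a few events per second. Start at 50 mV, trans negative, then try 80 and 100 mV. Sample at 100 kHz or faster with a 10 kHz filter.

On Tuesday, run oxytocin in a clean chamber and choose one voltage for both. If events are scarce, try more peptide, the opposite polarity, then pH 5 for both peptides to add positive charge. If the pore sticks, flip the voltage to clear it and work lower. Aim for 1,000 events per recording, and finish by adding vasopressin to see whether a second population appears.

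Use Wednesday for repeats, ideally reaching three pores per peptide, with the order of addition reversed and a couple of mixing ratios.

For each event, extract dwell time and residual current divided by the local open current, dropping those under about 0.2 ms, whose depths are less reliable. Overlay current histograms with identical bins and plot current against log dwell time. Success means populations separated by more than the variation between pores, with the right one growing after each addition. If they overlap, compare the noise within events. Expect unequal peak areas at 1:1, because capture rates differ.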